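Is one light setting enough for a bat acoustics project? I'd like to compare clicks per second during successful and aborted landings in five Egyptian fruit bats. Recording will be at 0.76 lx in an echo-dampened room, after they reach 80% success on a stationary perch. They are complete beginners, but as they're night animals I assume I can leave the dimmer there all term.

You'll need two settings. Even these night animals fail to reach 80% when they learn at 0.76 lx, despite something like 100 practice flights. Teach them in a lit room and they rapidly get back to that score in a dim one.

Set 28 lx until each bat lands at least 80% of the time for two days in succession, and stay there for about 90 more trials. Then turn down to 0.76 lx, leaving the perch where it is. Retrain, and start collecting clicks when each bat meets the criterion again.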